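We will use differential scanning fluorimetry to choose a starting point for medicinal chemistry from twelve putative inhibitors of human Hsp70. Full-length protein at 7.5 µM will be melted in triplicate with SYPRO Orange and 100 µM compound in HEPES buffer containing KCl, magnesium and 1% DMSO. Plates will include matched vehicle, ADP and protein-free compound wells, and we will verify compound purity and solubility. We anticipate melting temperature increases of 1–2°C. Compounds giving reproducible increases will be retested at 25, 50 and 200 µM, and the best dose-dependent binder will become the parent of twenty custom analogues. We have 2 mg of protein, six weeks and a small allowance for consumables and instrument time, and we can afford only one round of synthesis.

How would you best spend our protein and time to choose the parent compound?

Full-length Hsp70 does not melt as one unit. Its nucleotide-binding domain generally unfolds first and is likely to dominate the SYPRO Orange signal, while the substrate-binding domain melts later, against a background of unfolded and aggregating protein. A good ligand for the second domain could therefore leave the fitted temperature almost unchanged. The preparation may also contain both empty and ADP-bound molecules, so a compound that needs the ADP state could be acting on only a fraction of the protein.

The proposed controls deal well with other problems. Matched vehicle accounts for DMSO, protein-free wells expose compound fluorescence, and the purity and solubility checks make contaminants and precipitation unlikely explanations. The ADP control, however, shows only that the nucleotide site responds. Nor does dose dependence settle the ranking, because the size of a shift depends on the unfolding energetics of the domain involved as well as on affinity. Inspecting each transition will help with the domain problem, but would a rise of 1–2°C indicate a specific site in either nucleotide state? Hsp70 binds exposed hydrophobic groups, and at 100 µM a compound might stabilize it slightly just by clinging to several surfaces. That could pass both replication and the dose series, and waste the only synthesis round.

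The screen needs about 0.45 mg, so there is room for three more wells containing 100 µM CHAPS in matched DMSO. This mild detergent provides a comparison for nonspecific sticking. Laboratories see different detergent effects, including destabilization, so use your own measured shift. Melting cannot establish a site for any compound that merely matches it.

Finish that in two weeks and move the retest budget to surface plasmon resonance, titrating ADP and the leading compounds in twofold steps from 200 µM. Commit the twenty analogues only to a tractable compound whose binding reaches a plateau with plausible stoichiometry, and keep the synthesis money if none qualifies.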